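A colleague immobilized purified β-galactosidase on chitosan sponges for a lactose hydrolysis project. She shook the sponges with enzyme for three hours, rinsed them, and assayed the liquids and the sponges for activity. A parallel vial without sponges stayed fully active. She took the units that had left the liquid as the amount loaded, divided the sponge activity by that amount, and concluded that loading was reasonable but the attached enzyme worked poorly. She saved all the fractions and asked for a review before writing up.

The conclusion does not yet follow, because the amount of enzyme on the sponges is unknown. Agitation with a solid can inactivate enzyme that remains in the liquid, and her subtraction treats all of it as loaded. The parallel vial shows only that the enzyme tolerates shaking without sponges. With a purified preparation, both figures should come from a protein balance, as follows.

1. Shake a sponge in plain buffer and use that liquid to blank the protein assay.
2. Determine total protein in the initial solution, P₀, and in the supernatant plus rinses, P₁. Check for precipitate, which would inflate the difference.
3. Express the matching activities as total units, A₀ and A₁. Confirm that total sponge activity, A_obs, was assayed under the same conditions.
4. Compare A₀/P₀ with A₁/P₁. If the second is lower by more than replicate error, the unbound enzyme has lost activity.
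5. Calculate yield as (P₀ − P₁)/P₀.
6. Calculate effectiveness as A_obs/[(P₀ − P₁) × A₀/P₀].
7. Relabel the original yield as apparent. The original effectiveness stands only if specific activity was unchanged.

To see what is at stake, suppose 20 mg and 400 U were offered, 17 mg and 280 U remained, and the sponges showed 36 U. Her approach would give 30% yield and 30% effectiveness. Yet only 3 mg would have bound, worth 60 U, making the yield 15% and the effectiveness 60%. The main weakness would then be loading, which reverses her diagnosis.

Errors of this size are documented for very few enzymes and carriers, so her own protein readings must settle the matter. Unfolding at the solid surface is a suspected cause and should not be written up as fact. If step 4 shows damage, she can try gentler shaking, while also comparing units per gram of sponge, because less damage does not guarantee a more active product.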